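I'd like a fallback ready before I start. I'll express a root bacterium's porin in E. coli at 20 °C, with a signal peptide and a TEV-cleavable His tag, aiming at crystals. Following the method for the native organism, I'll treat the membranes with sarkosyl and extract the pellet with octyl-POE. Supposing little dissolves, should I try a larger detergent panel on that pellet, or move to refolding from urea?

Both fallbacks take the pellet at face value, although it will already have been through a treatment. When an early step reduces a protein's extractability, every later trial inherits the problem, and a row of failures looks like independent evidence that the protein is bad. Your whole panel would share one sarkosyl exposure. It might fail throughout and send you off to refold something that had folded perfectly well.

Go back a step instead. A porin expressed in E. coli can resist several detergents after sarkosyl, yet dissolve from untreated membranes in one of those same detergents. Success in the native organism doesn't exclude this. It's an unexplained observation on one protein, but cheap to check.

Reserve some total membranes, and try 1% SB3-14 and 5% Elugent overnight at 4 °C, alongside pretreated portions. Spin for an hour at 100,000 × g and blot matched amounts of all supernatants and pellets, including the wash. Try tag cleavage before choosing, since TEV protease can be inactive in SB3-14 while working in Elugent. Consider refolding only if the direct route also fails.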